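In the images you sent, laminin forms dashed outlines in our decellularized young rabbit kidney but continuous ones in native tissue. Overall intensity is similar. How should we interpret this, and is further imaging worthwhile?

Treat the dashed outlines as probable basement membrane disruption during decellularization. Similar overall intensity does not show preservation, because laminin can fragment or bunch up without changing the average signal, and cell removal can expose more epitopes. The main alternatives are tearing of unsupported matrix during sectioning, wrinkled membranes passing in and out of focus, and patchy staining.

One small round of further imaging is worthwhile. Prepare native and decellularized samples together, ideally from three kidneys each, and co-stain 15 to 20 µm cryosections for laminin and collagen IV. Infiltrating well with sucrose and OCT helps keep empty tubules from tearing. Take confocal stacks with a 40x or 63x immersion objective at about 0.3 to 0.5 µm steps, using identical, unsaturated settings. Compare the fraction of each outline that is stained, matching cortical depth because the outer cortex matures last.

If the dashes join up through the stack, the membrane is folded but continuous and you can carry on. Laminin gaps over continuous collagen IV suggest selective loss or epitope damage, which a second laminin antibody can help distinguish. Gaps in both that persist across adjacent sections indicate structural breaks, whereas gaps aligned with the cutting direction suggest sectioning damage.

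If the damage is real, reduce detergent concentration or exposure first, then perfusion pressure or agitation, and recheck DNA removal.

If the rabbits are only days old, gentler treatment may not suffice, because immature matrix can collapse without its cells. Try crosslinking small fresh pieces beforehand, while the cells still hold them in shape: five minutes in 5 mM EDC (a carbodiimide) in 0.1 M MES, pH 4.7, then rinse. This is unproven in kidney or with detergents, so compare continuity with and without EDC and confirm that nuclei and E-cadherin are still removed.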